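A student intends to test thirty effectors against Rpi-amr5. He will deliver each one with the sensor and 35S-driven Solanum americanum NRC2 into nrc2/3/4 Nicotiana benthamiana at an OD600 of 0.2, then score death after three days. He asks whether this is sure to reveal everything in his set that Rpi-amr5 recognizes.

1. Should he expect readable results?

Yes. This combination gives effector-dependent death without visible background, whereas in wild type Rpi-amr5 kills alone by activating resident NRC helpers. He should still include sensor plus helper without effector.

2. Would any S. americanum helper do?

No. With its NRC3, Rpi-amr5 kills without an effector.

3. Does a healthy spot exclude recognition?

No, the assay may miss some effectors. He should proceed, call negatives inconclusive, and also co-express sensor and candidates in susceptible S. americanum SP2271 at an OD600 of 0.5, scoring at five days.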